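Materials chosen merely to hold a sample can also cling to its molecules. One fluorescent sensor, mounted in positively charged fibres, stays dark after being reset in low salt. Negative patches around its binding pocket probably stick to the fibre, shutting out the peptide that it should detect.

RNA researchers rely on membranes to catch protein-bound RNA and let free RNA through. Some products keep free RNA too, by an unknown mechanism, and inflate the signal. In each case the support contributes to the reading.

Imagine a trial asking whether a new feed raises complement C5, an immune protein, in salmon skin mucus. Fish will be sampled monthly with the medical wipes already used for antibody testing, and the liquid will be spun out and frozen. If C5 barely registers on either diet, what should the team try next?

Once again, scarce molecules meet a supposedly idle solid that may detain them. The wipe stands where the fibre or membrane stood, and probably binds C5. Readings fall, and a useful feed could be abandoned.

Extra salt helps the sensor, but here the remedy is to change materials. Wipes preserve salmon's specific IgM antibodies yet lose C5, gauze does the opposite, and cotton loses both. The team should divide scraped mucus into equal portions and spin them with gauze, wipe or no absorbent. If gauze returns nearly as much C5 as the control, they should use it for C5 and reserve wipes for antibodies.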